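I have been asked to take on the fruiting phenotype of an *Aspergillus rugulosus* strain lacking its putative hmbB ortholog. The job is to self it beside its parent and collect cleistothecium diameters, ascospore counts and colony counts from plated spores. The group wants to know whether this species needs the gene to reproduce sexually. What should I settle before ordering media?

I should settle the plates first. In *A. nidulans*, hmbB deletants give only barren or undersized, spore-poor cleistothecia on routine plates, yet a few grow to full size on deep, unsealed agar. That has not been established for my species, but it is worth checking before I write "sterile". A parent that fruits well would not alert me.

I'll give each strain three ordinary taped plates, three ordinary unsealed plates and three unsealed plates holding 40–45 mL of complete medium per 9 cm dish. I'll start from the *A. nidulans* conditions of 37 °C and darkness, leaving the colonies free edges.

At two and four weeks, I'll score size, spore number and viability at both perimeter and centre. Large cleistothecia can contain mostly dead spores, so I'll plate thousands. This will tell me which setup works, though not why.

If the parent fails, I'll fix the culture. If only the mutant fails everywhere, I'll report a defect under these conditions. Otherwise, I'll adopt an unsealed setup if it consistently wins and keep tape if tape does as well.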